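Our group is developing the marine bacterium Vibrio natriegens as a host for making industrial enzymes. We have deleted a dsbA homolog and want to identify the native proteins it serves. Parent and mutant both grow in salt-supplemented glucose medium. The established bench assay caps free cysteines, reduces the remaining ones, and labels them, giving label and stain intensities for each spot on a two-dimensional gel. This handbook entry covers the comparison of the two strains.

The most important choice is oxygen supply. In E. coli, some DsbA substrates still become oxidized in aerated mutants, so equally shaken flasks can conceal them. That evidence is limited, and its extension to this species needs checking in step 7.

1. **Grow each strain in sealed 15 mL screw-cap tubes filled to the rim, and also in aerated flasks.** Restricting oxygen suppresses the background reaction, while the flasks show what happens in air. Use the same medium and temperature throughout.

2. **Begin with few cells.** Most protein should be made after oxygen has declined. Try OD600 0.01–0.02 without shaking, treating this as an untested first guess.

3. **Track density in sacrificial tubes.** Opening a sample tube readmits air. Collect at OD600 0.4, moving earlier if a pilot curve levels off.

4. **Quench the moment you uncap.** Add 1.8 mL of culture to 200 µL of ice-cold 100% (w/v) trichloroacetic acid, and leave it on ice for 20 minutes or longer. Acid arrests thiol reactions until you run the bench assay.

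5. **Scale label and stain to several abundant cytoplasmic proteins.** EF-Tu, GapA and GroEL are suitable if the deletion leaves them unchanged. Scaling to total label would partly cancel the loss you are seeking.

6. **Divide the parent's label-to-stain ratio by the mutant's, tube against tube and flask against flask.** This keeps the metabolic effects of sealing out of the strain comparison. Shortlist reproducible values of 1.5 or above, then check envelope location and cysteine-pair conservation. Examine lost spots too, because unoxidized substrates can be degraded.

7. **Include E. coli wild-type and dsbA controls.** Mutant OmpA should lose far more label when sealed. If it does not, look for air pockets, oxidizing medium components or slow handling. Once that control works, see whether sealing also widens your V. natriegens differences.

8. **Record the growth condition with every candidate.** These tubes are not strictly anaerobic, and a protein that depends on DsbA inside them may not need it in an aerated fermenter.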